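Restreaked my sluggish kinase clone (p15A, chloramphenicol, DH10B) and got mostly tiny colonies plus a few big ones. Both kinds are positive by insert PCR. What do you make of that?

Most likely the kinase is toxic, so the tiny colonies carry the intact clone and the big ones are escape mutants. Insert PCR would still be positive after a point mutation, promoter damage or an insertion outside the amplicon.

Miniprep two or three of each size and get whole-plasmid sequences. Check the backbone, since in pSU-type vectors chloramphenicol can select a 1.3 kb host IS10 insertion just upstream of cat, probably boosting resistance. Restreak a tiny one too, since if it throws big colonies again, escape is ongoing. If the big ones have intact plasmids, retransform that DNA, and a return to tiny colonies points to a host mutation.

Meanwhile, work from the tiny colonies at 30 °C, add 0.2 to 0.4% glucose if the promoter is lac or arabinose controlled, and freeze stocks early. If you find IS10 beside cat, restart from an unaffected clone on about 10 µg/mL chloramphenicol, checking that this stops plain DH10B. If it keeps breaking, move to a tighter promoter or a single-copy vector.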